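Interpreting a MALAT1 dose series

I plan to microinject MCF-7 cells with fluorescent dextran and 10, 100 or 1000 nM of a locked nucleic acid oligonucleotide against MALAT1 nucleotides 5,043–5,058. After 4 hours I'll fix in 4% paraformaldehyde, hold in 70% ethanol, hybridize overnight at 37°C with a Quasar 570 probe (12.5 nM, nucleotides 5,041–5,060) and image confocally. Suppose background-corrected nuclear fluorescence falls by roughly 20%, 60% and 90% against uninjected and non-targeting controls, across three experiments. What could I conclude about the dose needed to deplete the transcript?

The fluorescence reports how many MALAT1 molecules can bind the probe, which equals transcript abundance only if the probe site remains free. Here the injected oligonucleotide covers nucleotides 5,043–5,058, or 16 of the probe's 20 positions. An intact transcript carrying it offers only two unpaired bases at either end, far too few to hold the probe.

This would be harmless if the oligonucleotide came off before or during detection, but that is unlikely. A 16-base locked nucleic acid duplex with RNA typically melts far above 37°C, and neither paraformaldehyde nor ethanol should strip it away. A probe at 12.5 nM with two-base toeholds is poorly placed to displace it, even overnight. Unbound oligonucleotide retained in the cell could also occupy sites after fixation. Masking would increase with dose, reproduce across experiments and be absent from both controls, so it could account for most or all of the decline.

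Real degradation remains possible. A gapmer with a central DNA stretch can recruit RNase H and reduce nuclear MALAT1 within four hours, whereas a fully modified oligonucleotide or mixmer would mainly bind without cleavage. Either could produce the 20%, 60% and 90% series.

The data would therefore show dose-dependent loss of accessible probe sites, with half the signal lost between 10 and 100 nM as injected, but would not establish a depleting dose. That requires repeating the series with a tiled probe set that avoids the target site, ideally reading the regions upstream and downstream separately, or with RT-qPCR of isolated injected cells using amplicons away from the site. Adding the oligonucleotide to uninjected cells after fixation would show how much dimming masking alone can cause. Depletion is supported only where the signal from non-overlapping regions also falls.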